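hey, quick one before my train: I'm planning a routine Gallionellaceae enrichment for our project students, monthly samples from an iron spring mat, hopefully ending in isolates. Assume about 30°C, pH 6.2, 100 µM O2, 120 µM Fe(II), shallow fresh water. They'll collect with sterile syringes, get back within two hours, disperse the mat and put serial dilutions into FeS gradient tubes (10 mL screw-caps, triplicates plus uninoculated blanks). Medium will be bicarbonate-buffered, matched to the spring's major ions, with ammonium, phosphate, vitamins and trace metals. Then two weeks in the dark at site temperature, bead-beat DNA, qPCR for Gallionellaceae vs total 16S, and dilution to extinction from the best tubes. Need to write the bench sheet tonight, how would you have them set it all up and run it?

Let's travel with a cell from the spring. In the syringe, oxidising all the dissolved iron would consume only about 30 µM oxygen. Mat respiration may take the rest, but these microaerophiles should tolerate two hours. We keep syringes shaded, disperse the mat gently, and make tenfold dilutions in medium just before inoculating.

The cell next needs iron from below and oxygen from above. Where will it end up, and will that spot offer anything like 100 µM oxygen and 120 µM iron? In liquid, it is likely to sink with its oxides, and a flat FeS plug would land it where oxygen is nearly zero. Soft agarose would hold it up, and here we need experimental measurements from these tubes, because reasoning won't supply the numbers. Semisolid bands get only about 10–30 µM oxygen and 5–7 µM Fe(II). Liquid over an FeS-free shelf comes much closer to our spring and tends to enrich better, though few sites have been tried.

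So we first set 1.5 mL of sterile medium with 0.5% agarose in each tube for 30 minutes. We mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. With the tube tilted 45°, we set 0.6 mL against one side, leaving part of the base bare. We then add 4 mL of agarose-free medium, brought to pH 6.2 with bicarbonate and CO2, and cap over air. In the blanks, we check for roughly 70–80 µM oxygen and 40–150 µM Fe(II) at the shelf.

Students add 100 µL of 10^-4 to 10^-6 dilutions and incubate for fourteen days in darkness at 30°C. They harvest shelf precipitates for qPCR, keeping some alive, then take the best tube through three or four dilution series to 10^-7 and check purity.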